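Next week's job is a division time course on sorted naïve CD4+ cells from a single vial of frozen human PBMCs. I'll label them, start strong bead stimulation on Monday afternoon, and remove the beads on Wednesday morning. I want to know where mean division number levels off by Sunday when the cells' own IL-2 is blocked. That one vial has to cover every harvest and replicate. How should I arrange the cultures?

The usual approach is to replate in anti-IL-2 and anti-CD25 alone, but that costs survival, and I need cells most at the end. With one vial, Sunday's wells could be too sparse to show a plateau.

I can keep more by putting 31.6 U/mL recombinant human IL-2 in with the antibodies. It feels odd to add what I'm blocking, but in strongly activated naïve cells this combination improves survival with no detectable extension of division. Leaving it out would waste cells.

I'll time activation to 42 hours, using one CD3/CD28 bead per cell and 100 U/mL IL-2, then remove the beads and wash twice. My main wells get the supplement with 5 µg/mL MQ1-17H12 and 1 µg/mL basiliximab. I'll reserve cells for blockers-only and plain-medium wells too.

From Thursday through Sunday, counting beads will give me live numbers per generation. With C_i equal to generation i's count divided by 2^i, I expect a higher late ΣC_i than with blockers alone and a matching mean, Σ(i × C_i)/ΣC_i. If the mean rises, I'll try a lower dose first. If it matches, I'll read the plateau from the supplemented wells.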